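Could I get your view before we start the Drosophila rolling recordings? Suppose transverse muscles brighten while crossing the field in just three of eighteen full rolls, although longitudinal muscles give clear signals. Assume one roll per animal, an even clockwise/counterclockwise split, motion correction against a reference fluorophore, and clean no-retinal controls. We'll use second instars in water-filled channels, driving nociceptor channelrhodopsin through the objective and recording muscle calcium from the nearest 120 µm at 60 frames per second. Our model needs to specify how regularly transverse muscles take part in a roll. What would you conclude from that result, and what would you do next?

The nearest 120 µm covers only part of a second instar's cross section. During a roll, the body rotates through a bend that stays roughly fixed relative to the channel, so each muscle passes through your field during a limited part of its contraction cycle. On one surface muscles travel toward the inside of the bend, and on the opposite surface they travel away from it. Transverse muscles could contract on every roll and usually do so out of view.

Clear longitudinal signals show that the indicator and optics work, but those muscles may be active at a different phase. Sixty frames per second should be ample for muscle calcium transients, the reference fluorophore makes motion an unlikely source of the three positives, and the no-retinal controls tie the behavior to channelrhodopsin. None of this reveals what happens on the far side.

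The even split of directions might seem to supply both halves of the cycle, but it need not. A clockwise roll with a leftward bend and a counterclockwise roll with a rightward bend can be mirror images that present the same phase to the objective. Since stimulation always comes from the imaging side, there is a real risk that bend and rotation are coupled in this way. The three positive rolls could simply be the few with the opposite pairing. I would conclude that transverse muscles are active in at least some rolls, and would not put one in six into the model.

Change the recording geometry before collecting the main set. Keep the imaging as it is, but add stimulation from the opposite side, and classify each roll by whether the visible muscles are entering or leaving the bend, collecting until both classes are well represented. If transverse muscles brighten reliably in one class, model them as regular participants at that phase. If brightening stays rare in both, intermittent recruitment becomes the better supported reading.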